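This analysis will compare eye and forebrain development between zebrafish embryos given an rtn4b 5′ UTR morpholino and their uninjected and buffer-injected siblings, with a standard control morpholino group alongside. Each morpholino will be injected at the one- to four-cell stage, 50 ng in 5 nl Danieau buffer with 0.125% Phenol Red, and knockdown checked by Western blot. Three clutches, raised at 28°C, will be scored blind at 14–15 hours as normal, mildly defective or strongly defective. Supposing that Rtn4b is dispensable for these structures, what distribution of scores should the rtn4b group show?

Consider what the embryo receives. Fifty nanograms is roughly 6 pmol of morpholino, about five to fifty times the usual 1–10 ng dose. Within minutes it starts spreading into the blastomeres, and because it is barely degraded and the embryo hardly grows, cleavage does little to dilute it. For hours, every cell holds roughly tens of micromolar oligo, favouring binding to partly matched RNAs.

Once zygotic transcription starts, at around three hours, cells can mount stress responses. Many morpholinos activate p53 at a fraction of your dose, and developing neural tissue is especially vulnerable. By 14–15 hours, the embryo may be delayed and beginning to lose cells in the very eye and brain primordia you are scoring. Toxic death is usually more obvious by 24 hours, but delay or a small optic vesicle is enough to earn a mild score.

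Your controls would not resolve this. Buffer siblings experience the needle, volume and dye, which are usually tolerated. The standard control has a different, notably benign sequence, and the Western confirms knockdown without showing what caused the defects.

So even if Rtn4b is dispensable, I would expect a substantial shift towards mild and strong defects, plausibly in most embryos, with some deaths, while the controls look considerably healthier. Exact proportions depend on the sequence. Titrate over roughly 1–8 ng to the lowest effective dose, match embryos by somite number, and check cell death with and without p53 suppression. Before attributing defects to Rtn4b, require rescue with mRNA lacking the targeted UTR or confirmation in a null mutant.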